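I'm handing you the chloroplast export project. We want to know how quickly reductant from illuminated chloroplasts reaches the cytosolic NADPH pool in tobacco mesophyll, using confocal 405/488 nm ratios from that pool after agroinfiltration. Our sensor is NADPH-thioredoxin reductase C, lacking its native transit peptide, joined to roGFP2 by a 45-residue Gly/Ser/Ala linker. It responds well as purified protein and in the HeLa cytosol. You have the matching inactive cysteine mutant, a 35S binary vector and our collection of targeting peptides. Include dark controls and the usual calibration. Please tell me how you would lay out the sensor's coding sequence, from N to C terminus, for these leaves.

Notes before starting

The pool I need to watch is cytosolic, which is where a protein stays unless something sends it elsewhere. Any peptide from the collection would therefore have to earn its place. A plastid transit peptide would put the sensor at the source of the reductant and defeat the experiment. An export signal seems unnecessary too, since the fusion is roughly 80 kDa before it dimerises, and any nuclear fraction would see much the same NADPH.

Could it enter chloroplasts anyway? HeLa cells cannot answer that, and a stretch rich in serine and alanine does look somewhat like a transit peptide. But import normally starts from an exposed N terminus, and this linker sits between two folded proteins. With the native peptide removed, I see little reason to redesign it or swap the domains, either of which could spoil the coupling that already works. The images themselves will show whether fluorescence surrounds the plastids or fills them.

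What bothers me more is how NADPH becomes a ratio. Electrons pass through the flavin, the reductase disulfide and the thioredoxin domain before reaching roGFP2, whose midpoint is near −280 mV. Cytosolic NADPH is more reducing than that, and glutaredoxins can also reduce roGFP2 from glutathione. The sensor might be almost fully reduced in darkness, so extra reductant would barely register. That is a real risk, but no targeting peptide would cure it, and the planned controls already expose it. Calibration will show how much range remains, while the inactive mutant will reveal changes that bypass NTRC. Any rise time will also include the relay's own delay.

I'll build 35S driving a start codon, NTRC without its transit peptide, the existing 45-residue linker, roGFP2 and a stop codon, with no targeting sequence and an identical layout for the mutant. I'm confident it will be cytosolic, though less sure of its usable range, so I'll compare the dark ratio with the fully reduced endpoint in the first leaves before collecting time courses.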